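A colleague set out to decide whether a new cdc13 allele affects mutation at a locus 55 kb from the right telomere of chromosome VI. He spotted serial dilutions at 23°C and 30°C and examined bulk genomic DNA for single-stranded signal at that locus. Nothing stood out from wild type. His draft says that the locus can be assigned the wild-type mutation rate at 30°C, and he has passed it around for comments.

Spot tests and bulk DNA measurements are the customary checks, but both are dominated by ordinary cells and can miss the few that generate most mutations. In those few, hypermutable single-stranded DNA may stretch beyond 70 kb. A better provisional value at 55 kb is four times wild type, with normal rates resuming around 90 kb. Because that guide derives from one allele on one arm, he should measure his own.

He should delete native CAN1 and place it at 55 kb and, separately, at 110 kb in both backgrounds. Each strain needs at least twelve cultures, started from 23°C stocks, grown at 30°C and selected at 23°C. The rate follows from μ = f/ln(Nμ), with f the resistant fraction and N the final cell total. He should report medians and 95% confidence intervals.

A rise confined to the outer site, abolished by deleting REV3 and accompanied by Ddc1 foci, would point to long resection. Until he has tested this, the claim should come out of the draft.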